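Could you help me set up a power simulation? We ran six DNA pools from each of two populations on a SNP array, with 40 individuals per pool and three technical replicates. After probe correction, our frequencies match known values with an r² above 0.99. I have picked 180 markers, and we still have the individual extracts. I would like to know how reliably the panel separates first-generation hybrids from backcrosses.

Your pools may make the populations look more distinct than they are, which would overstate power. Even that r² leaves room for noise that raises Fst, and rare shared alleles may have been scored as missing.

1. Genotype the members of several pools individually, preferably ones outside the probe calibration. Calculate Fst both ways against the same comparison population, genome-wide and for your 180 markers. The difference is your inflation.
2. Change pooled zeros to 0.025 and ones to 0.975, refining that margin from the true frequencies of the missed alleles.
3. For every frequency f in both populations, sample Beta(200f, 200(1 − f)), keeping the first value nearer than f to the other population's frequency.
4. Check that panel Fst falls by at least your inflation. If it does not, reduce the 200 and repeat.
5. Simulate hybrids from these values, then repeat with populations unused in choosing markers to address selection bias.

This cautious heuristic has been assessed only on simulated hybrids, so do not publish the shifted frequencies as unbiased estimates.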